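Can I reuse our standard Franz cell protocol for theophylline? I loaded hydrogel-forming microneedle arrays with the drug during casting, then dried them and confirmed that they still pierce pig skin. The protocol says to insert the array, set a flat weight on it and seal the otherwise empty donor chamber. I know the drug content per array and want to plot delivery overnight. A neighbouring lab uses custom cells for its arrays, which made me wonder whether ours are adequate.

Best answer: A hasty verdict would reject your weight for a fault that belongs to liquid reservoirs. When a solution has to reach the backing, a loose, flow-through weight can let needles come out unswollen, and those replicates deliver nothing. People prevent that by clamping a stiff perforated plate over a thin spacer before filling the donor. Your drug is already inside the array and your donor holds no liquid, so the weight can cover the whole backing without blocking any supply. Use the standard protocol.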